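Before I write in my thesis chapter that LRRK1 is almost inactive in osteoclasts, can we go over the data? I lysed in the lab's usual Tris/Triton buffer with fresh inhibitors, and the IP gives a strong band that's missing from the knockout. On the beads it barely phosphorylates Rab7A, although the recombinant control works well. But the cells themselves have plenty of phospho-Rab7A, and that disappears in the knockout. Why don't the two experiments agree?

Most likely LRRK1 is active in your osteoclasts and loses activity during extraction in Triton, so don't write that it is almost inactive. Phospho-Rab7A that disappears in the knockout reflects what happened in the cell, whereas the bead assay measures only what survives lysis and washing. Your recombinant control validates the assay, but hasn't been through those steps.

I'd consider three causes, in this order.

1. LRRK1 from Triton lysates gives a strong band but low activity. Lyse in 0.3% CHAPS or the costlier 1% digitonin, which recover similar amounts of more active kinase. Use Triton-free washes and a final rinse in kinase buffer. Detergent-free mechanical lysis is a fallback.
2. The antibody may inhibit it. Try another epitope, or a tagged version that you can elute.
3. Activating phosphorylation may be lost. LRRK1 is switched on by PKC, so check that your inhibitors cover serine/threonine phosphatases. Keep 1 µM microcystin-LR in both lysis buffer and washes, and limit the IP to an hour or two in the cold.

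The quickest test uses no osteoclasts. Incubate recombinant LRRK1 for the length of an IP in kinase buffer, in your lysis buffer, or with your antibody, then dilute and assay equal amounts. A drop identifies the culprit, although no drop leaves open the loss of a native partner or phosphate. How much activity Triton costs in osteoclasts is uncertain, so either way, split one harvest between Triton and CHAPS, include knockout IPs and normalise activity to recovered LRRK1.

If nothing restores activity, rely on cellular phospho-Rab7A normalised to total Rab7A. Keep Triton for those blots, as it extracts more Rab7A. Rescuing the knockout with wild-type but not kinase-dead LRRK1 would confirm that the signal needs its catalytic activity.

For now, you could write: "Rab7A phosphorylation in osteoclasts was LRRK1-dependent, consistent with the kinase being active in these cells. Immunoprecipitated LRRK1 showed little activity in vitro, possibly reflecting inactivation during isolation in Triton X-100."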